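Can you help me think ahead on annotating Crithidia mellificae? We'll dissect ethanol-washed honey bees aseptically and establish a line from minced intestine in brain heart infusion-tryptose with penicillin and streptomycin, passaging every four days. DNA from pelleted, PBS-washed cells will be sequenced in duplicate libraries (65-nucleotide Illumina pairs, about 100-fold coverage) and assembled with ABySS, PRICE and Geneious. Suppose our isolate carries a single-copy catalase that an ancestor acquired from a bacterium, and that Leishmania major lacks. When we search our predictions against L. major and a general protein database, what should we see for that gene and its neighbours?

A transferred gene retains its bacterial ancestry in its sequence while sitting in an ordinary trypanosomatid chromosome, so it and its neighbours should give different search results.

Since the line comes from bee gut, could stray bacterial DNA produce the same picture? It would have to persist through antibiotic passage and washing, happen to match the nuclear read depth, and be misjoined to parasite sequence at both ends, with supporting pairs in both libraries. That is very unlikely. Residual bacteria would normally form separate contigs full of bacterial genes, whereas your single-copy gene should sit at roughly 100-fold coverage, with read pairs linking it to both flanks.

You should therefore find no catalase orthologue in L. major, but strong matches to bacterial catalases in the general database. Any Crithidia or Leptomonas entries sharing the acquisition will rank above those. Most neighbours should match trypanosomatid proteins and have clear L. major orthologues in largely conserved order, leaving the catalase as an extra, bacterial-looking gene on an otherwise typical trypanosomatid contig.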